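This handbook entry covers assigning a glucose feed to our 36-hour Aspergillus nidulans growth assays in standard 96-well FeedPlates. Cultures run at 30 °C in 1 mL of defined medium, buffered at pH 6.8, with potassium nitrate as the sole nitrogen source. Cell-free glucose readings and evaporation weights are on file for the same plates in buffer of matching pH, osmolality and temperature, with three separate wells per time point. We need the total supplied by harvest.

A hasty calculation would divide the last reading by the elapsed time, counting the initial burst as steady feed. It would be equally wrong to halve the result because it came from buffer. Buffer overestimates delivery about twofold when the standard matrix is used in medium with roughly 20 mM ammonium or more. Our nitrogen comes entirely from potassium nitrate, which causes no such reduction, so use the matched buffer data as usual.

1. Confirm that the recorded conditions match the planned run. Release from this silicone increases with lower osmolality, higher temperature and distinctly acidic pH, although it changes little between pH 6.5 and 8.

2. Convert each concentration to glucose mass, using the remaining volume calculated from the weights. Otherwise, evaporation would look like extra release.

3. Plot all three wells at each time across the 36 hours. Differences of around 10% between wells are normal. Look for late flattening, because a straight line applies only before release begins to saturate.

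4. Fit m = v × t + m0 to the linear region, where m is mass per well, v is rate and t is time. Estimate m0 from these data, since it represents the burst under your conditions.

5. Evaluate the line at 36 hours, with no ammonium adjustment. If the curve has already flattened by then, use the measured mass at harvest, because extrapolation would overstate it.

6. Check that the cultures have near-zero residual glucose and a low oxygen transfer plateau after the batch phase. These show that the feed is limiting growth.

7. Record the rate, intercept and total alongside the plate type and medium recipe. The values belong to those conditions, and a different formulation or medium needs its own fit.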